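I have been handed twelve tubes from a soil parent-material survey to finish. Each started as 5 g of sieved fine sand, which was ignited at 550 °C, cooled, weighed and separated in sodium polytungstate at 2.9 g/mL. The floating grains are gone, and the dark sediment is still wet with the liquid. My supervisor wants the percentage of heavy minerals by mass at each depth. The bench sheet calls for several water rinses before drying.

Could those rinses remove anything I need? They would if this were a soil carbon budget, because washing a sodium-saturated heavy fraction carries organic matter away. But these sands were ignited, so their organic matter is already gone, and I am weighing insoluble grains. Leftover polytungstate would only inflate that weight.

I will rinse thoroughly with deionised water as written, taking care to keep every grain, and dry to constant mass. The heavy mineral percentage is then 100 × washed dry mass / ignited starting mass.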